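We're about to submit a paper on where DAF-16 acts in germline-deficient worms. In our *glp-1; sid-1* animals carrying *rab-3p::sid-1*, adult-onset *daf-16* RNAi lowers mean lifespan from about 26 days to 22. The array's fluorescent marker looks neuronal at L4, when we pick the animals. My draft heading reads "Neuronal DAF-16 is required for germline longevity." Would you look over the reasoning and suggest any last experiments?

Change the heading to "DAF-16 is required in *rab-3p::sid-1*-expressing cells" until you have tested old animals. This promoter can become active in intestine from roughly adult day 5, so gut knockdown could cover most of your assay. An L4 check cannot exclude that, nor can array-negative siblings.

The two most informative experiments are these. Measure RNAi silencing of a fluorescent reporter inside and outside neurons on days 5, 10 and later. Then knock down *daf-16* in *glp-1; rde-1* worms rescued by *nhx-2p::rde-1*. Comparable shortening would mean the intestine could explain your four days, without ruling neurons out. Unchanged lifespan with confirmed knockdown would support your draft.

Also image the promoter reporter on days 1, 5 and 10 against equally old nontransgenic worms. Test your strain on *elt-2*, *bli-3* and *unc-112* RNAi for gut, hypodermal and muscle responses, alongside RNAi-competent animals. Include unrescued mutants throughout, and confirm that *daf-16* RNAi leaves their lifespan alone.

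The leak is documented in only a few lines, so yours may prove clean. Restore "neuronal" if it does.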